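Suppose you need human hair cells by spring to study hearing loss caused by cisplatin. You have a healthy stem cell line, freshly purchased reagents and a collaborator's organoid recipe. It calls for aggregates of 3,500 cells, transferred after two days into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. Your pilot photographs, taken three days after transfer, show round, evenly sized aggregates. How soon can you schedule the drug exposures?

That date depends on whether you are making ear tissue at all, and the number to question is 1.25. It describes your collaborator's BMP-4. A dose tends to carry across healthy lines when the lot stays the same, but another lot or supplier can reportedly require sixteen times as much. That figure is thinly supported, so use it only to decide how widely to search. Even a fourfold titration could miss.

Set up 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. On day 3, photograph about ten aggregates per dose in brightfield or phase contrast. Be punctual, because roughly half of lines then grow too dense to read. Measure the outer epithelium in three places per aggregate, average those, and then average within each dose.

Now, here is the thing to remember. You want the dose whose mean is closest to 36 µm. The standard deviation is about 6 µm, so treat 30 to 42 as a working band rather than a validated cutoff. More BMP-4 thins the layer, so at 50 µm you add more, and at 25 you use less. The size and roundness you admired in your pilot are too inconsistent to guide you.

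Other labs have had mixed results, so check this in your own hands. Around day 21, stain for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. From about day 65, look for MYO7A-positive hair cells. Older cultures can also form ependymal vesicles, which express TTR and lack SOX10. Even when things go well, expect only about a tenth of the cells, or fewer, to be otic.

If you change format or use a disease line, carry several doses to day 21 and adopt the best one's day 3 thickness. Keep concentrated single-use aliquots at −80°C, replace them every six months, and share thickness, dose and lot together. Book the cisplatin once your staining supports it.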